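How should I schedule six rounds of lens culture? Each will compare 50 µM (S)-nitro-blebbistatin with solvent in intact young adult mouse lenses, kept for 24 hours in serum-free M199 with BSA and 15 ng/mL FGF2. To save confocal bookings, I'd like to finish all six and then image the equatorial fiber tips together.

That schedule commits every animal before you've seen what the recipe itself does. When a dose alters tissue beyond its intended purpose, repetition reproduces the error and makes it more convincing.

Your FGF2 is in the range that oversuppresses basal protrusions and tightens packing, which could obscure a real drug effect. Your inhibitor is at a concentration that makes fibers look abnormal. All six rounds might agree and still misrepresent myosin's role.

Book an early session for a pilot with 1 ng/mL FGF2 and 40 µM nitro-blebbistatin. Whole lenses need only that much growth factor, whatever explants require for differentiation. Since the evidence is mainly qualitative, include freshly fixed lenses and a short inhibitor series. Schedule the six rounds once vehicle lenses match fresh ones, zone by zone, and your drug dose is below the toxic level.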